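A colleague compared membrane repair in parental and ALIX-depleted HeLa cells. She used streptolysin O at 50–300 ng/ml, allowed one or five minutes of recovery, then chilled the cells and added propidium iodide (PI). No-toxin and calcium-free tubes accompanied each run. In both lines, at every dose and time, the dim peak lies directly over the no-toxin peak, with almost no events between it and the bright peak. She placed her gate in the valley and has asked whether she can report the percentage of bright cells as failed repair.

Her gate is appropriate. A valley gate misleads when partly resealed cells admit a little PI, producing a shifted dim peak or an intermediate population that gets scored as repaired. That situation calls for a gate at the upper edge of the no-toxin population. Here, the dim cells match unwounded cells and the gap is essentially empty, even after brief recovery from the higher doses. Repair is behaving as all-or-none, and moving the gate would classify nearly the same cells.

She can finish the analysis as planned.

1. Apply the same debris and doublet exclusions to all samples, taking care to retain wounded cells whose scatter has changed.
2. Leave the gate in the valley and keep it fixed across doses within each run. Confirm that the calcium-free bright peak falls above it.
3. Record the bright percentage, P, for each wounded sample and P₀ for its matching no-toxin tube. Report failed repair as 100 × (P − P₀)/(100 − P₀), which corrects for cells that were already dead.
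4. Check that both lines are similarly permeabilized without calcium, preferably at a dose that leaves some cells intact. Otherwise, unequal wounding could be mistaken for unequal repair.
5. Plot every dose, showing independent experiments and keeping the two recovery times separate. The most informative doses are those where parental cells mostly recover but are starting to fail. A difference confined to one minute suggests delay, while one that persists at five suggests more lasting failure.
6. Include the histogram overlays in the report, and check the conclusion by imaging attached cells.

Experience with intermediate staining is mixed across laboratories, so she should inspect the overlays again whenever she changes cell line or toxin batch. These data need no new gate, and she can go ahead with the bright percentages.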